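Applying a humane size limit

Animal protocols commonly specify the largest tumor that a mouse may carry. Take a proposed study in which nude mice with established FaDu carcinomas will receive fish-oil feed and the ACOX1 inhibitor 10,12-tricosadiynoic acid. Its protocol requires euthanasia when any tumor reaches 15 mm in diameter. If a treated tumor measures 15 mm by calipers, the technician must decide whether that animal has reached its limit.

The caliper reading decides the matter. A difficulty arises in this model when the question is efficacy, because on fish oil the inhibitor reduces non-necrotic cancer cells in sections without detectably altering size. Judging the drug therefore requires cell counts as well. A humane limit, however, concerns the physical bulk that the animal carries. A mass stretches skin and hampers movement whether it contains living cells, dead tissue or fluid. The technician should record the diameter and euthanize the mouse as the protocol requires.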